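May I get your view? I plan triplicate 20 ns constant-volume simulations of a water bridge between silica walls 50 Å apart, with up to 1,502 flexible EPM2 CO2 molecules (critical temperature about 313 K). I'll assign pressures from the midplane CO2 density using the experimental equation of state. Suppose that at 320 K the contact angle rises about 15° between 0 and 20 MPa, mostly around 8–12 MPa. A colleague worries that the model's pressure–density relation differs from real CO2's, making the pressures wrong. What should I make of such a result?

The colleague's concern has a real basis. Real CO2 has a critical temperature of about 304 K, so at 320 K it is 16 K above critical, whereas the model is only 7 K above. The model should therefore pass from gas-like to liquid-like density somewhat more sharply, and probably at a lower pressure. Near the critical density, pressure changes by roughly 0.17 MPa per kelvin, so the 9 K offset suggests a discrepancy of roughly 1 to 2 MPa, depending on the model's critical pressure. It could reach several MPa at the dense end.

To overturn the result, the error would have to reorder the states or move the transition to a quite different pressure range. Both equations of state are monotonic at this temperature, so the order is preserved, and the angles themselves do not depend on the conversion. The largest pressure errors fall where the angle is already changing slowly. Moreover, CO2 affects wetting mainly through its density and adsorption at the interfaces, so labelling each state with the pressure at which real CO2 has that density is a sensible way to compare with experiment.

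A second question is whether the midplane density represents bulk fluid. Wall layering generally decays within roughly 10 to 15 Å, leaving the centre of a 50 Å gap reasonably bulk-like. Near-critical adsorption may raise it somewhat, but sampling well away from the water bridge should keep this a modest correction.

The result can be read as a real trend in this model: CO2 makes the silica less water-wet by about 15°, mostly as the fluid becomes dense, which for real CO2 at 320 K occurs around 8 to 12 MPa. Report angle against density as well, and describe the pressures as density-matched experimental equivalents. Short bulk EPM2 runs would quantify the offset, but are unlikely to change the conclusion.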